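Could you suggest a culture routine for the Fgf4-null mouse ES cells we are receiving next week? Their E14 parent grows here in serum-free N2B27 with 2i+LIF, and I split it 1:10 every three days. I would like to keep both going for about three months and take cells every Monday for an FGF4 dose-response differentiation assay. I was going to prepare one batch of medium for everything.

Prepare a separate bottle for the mutant, containing 2i+LIF plus 10% fetal bovine serum, and use it on fibronectin from the thaw onward. Without serum, these cells can lose much of their growth rate over long-term culture, although MEK inhibition might seem to make FGF4 irrelevant. The parent can stay as it is.

At least 24 hours before each Monday assay, wash the cells you need into serum-free 2i+LIF so that serum signals do not blur the response.

This advice rests on one laboratory's experience, so count each passage and adjust the mutant's splits accordingly.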